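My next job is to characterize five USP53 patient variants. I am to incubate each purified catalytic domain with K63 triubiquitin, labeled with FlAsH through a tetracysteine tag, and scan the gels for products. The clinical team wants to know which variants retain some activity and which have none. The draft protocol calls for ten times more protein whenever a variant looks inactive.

The distinction between little activity and none depends on my substrate. If it is hard to cut, a partly active variant could look dead.

I know that FlAsH labeling makes this trimer a poorer substrate for the USP54 catalytic domain, beyond anything the tag accounts for. The interference could come from dye on the chain or from free dye left in the preparation. USP53 might not share that sensitivity, but using tenfold more protein would not tell me.

So I need wild type first, against FlAsH, tag-only and native chains, with buffer, concentrations and sampling times matched. I'll stain with Coomassie to see all three. I can borrow 3 µM chains and 300 nM enzyme from the USP54 conditions as a starting point.

If the rates agree, FlAsH stays. If the labeled chains fall behind, I'll put TAMRA–maleimide on a single cysteine at the proximal ubiquitin's C terminus, which gives a substrate USP53 does cleave. I'll purify that and check it the same way. I am booking the wild-type comparison first and holding the five variants until a substrate passes.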